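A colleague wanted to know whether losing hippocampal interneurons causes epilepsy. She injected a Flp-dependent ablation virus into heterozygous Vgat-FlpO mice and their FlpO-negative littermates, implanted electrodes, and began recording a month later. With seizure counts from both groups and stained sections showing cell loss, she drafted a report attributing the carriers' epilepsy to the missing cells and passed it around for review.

Her comparison cannot support that conclusion, because genotype and ablation changed together. Injected, implanted Vgat-FlpO heterozygotes can seize without ablation, sometimes about as often as mice ablated weeks earlier. Perhaps half are affected, though evidence is limited to one colony. She should randomize carriers to ablation or control treatment, use an inducible system, record baseline EEG before triggering it, and compare changes in seizure frequency. For now, she should report that ablation cannot be separated from the line's susceptibility, whatever the sections show.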